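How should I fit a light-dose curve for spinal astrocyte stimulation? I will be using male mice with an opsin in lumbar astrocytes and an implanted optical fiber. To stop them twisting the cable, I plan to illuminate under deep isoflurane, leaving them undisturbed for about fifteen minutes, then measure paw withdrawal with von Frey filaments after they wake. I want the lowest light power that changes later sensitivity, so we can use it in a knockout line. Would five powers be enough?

Five may be plenty, but first check that your stimulation conditions allow a response at all. In male rats, activating spinal astrocytes through a Gq-DREADD produces mechanical hypersensitivity when the animals are dosed awake. When they are dosed lying untouched under brief, deep isoflurane, thresholds stay unchanged, even though they are fully awake for testing.

Under anesthesia, that activation weakens C-fiber synapses on its own and strengthens them when touch fibers are stimulated alongside it. If the behavior disappears for want of ordinary touch and movement, turning up your light may never bring it back. An opsin in a mouse could behave differently from a DREADD in a rat, so find out with a few animals before building the curve.

1. Prepare opsin mice and fluorophore-only controls with identical implants, and let them recover from surgery.
2. Fit a rotary joint to deal with cable twisting. Accustom the mice to being connected awake and to the testing enclosures.
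3. Measure baseline von Frey thresholds. Keep the readout mechanical, since the rat effect does not extend to heat.
4. Split each vector group in two. Illuminate one half awake and freely moving, and the other under your exact isoflurane protocol. Use the same light settings throughout, near the top of your range but low enough to avoid heating tissue.
5. Test blind at about 1.5 and 4.5 hours, and calculate each mouse's change from baseline.
6. Compare opsin with control mice within each condition, and then compare those differences. Controls that are merely anesthetized alongside the opsin mice cannot reveal an effect that the anesthesia has erased.

If neither condition responds, check expression and light delivery before concluding anything about astrocytes. If only the awake mice respond, run the power series and the knockouts awake. Plan on the rotary joint, and go back to isoflurane only if the pilot shows the sensitivity change surviving it.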